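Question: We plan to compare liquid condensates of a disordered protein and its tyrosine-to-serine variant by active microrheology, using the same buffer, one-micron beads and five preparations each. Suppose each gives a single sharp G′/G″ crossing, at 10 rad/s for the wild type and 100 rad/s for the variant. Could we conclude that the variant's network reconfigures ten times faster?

Best answer: Going from those frequencies to network times means deciding, without testing, that each sample has just one mode. Whenever part of a model is decided that way, a change in that part can masquerade as a change in the thing you calculate.

Plant virology has a good example. Founding genomes are counted from cells showing both of two reporter colours, and if you assume the colours contribute equally, an imbalance looks like fewer founders.

Your hidden balance is between fast conformational motion and slow network rearrangement. Both proteins could have network times near 100 ms, with the variant simply carrying more of its viscosity in a mode near 8 ms. You would then credit the tyrosines with a tenfold effect on network lifetime that doesn't exist.

So the crossings alone wouldn't establish it. However sharp a crossing is, its inverse lies closer to the fast time once the fast mode's viscosity passes about a quarter of the slow mode's. Fit G′ and G″ simultaneously with two Maxwell components for each protein, and test that against a single component. Bootstrap over your five preparations, and claim faster reconfiguration only if the slower times differ beyond their uncertainty.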